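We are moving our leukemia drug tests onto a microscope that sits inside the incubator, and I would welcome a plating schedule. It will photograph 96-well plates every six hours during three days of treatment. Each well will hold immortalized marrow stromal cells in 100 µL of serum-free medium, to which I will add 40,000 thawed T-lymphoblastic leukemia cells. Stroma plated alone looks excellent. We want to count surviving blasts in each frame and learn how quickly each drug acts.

Suspend the blasts in screening medium that has already spent three days on stromal cells. Primary leukemia cells arriving in fresh serum-free medium can open holes in a healthy feeder layer within a day. The layer may then gather into mixed clumps whose cells cannot be counted, and your movies could record that loss as killing. Stroma alone stays intact, so its good appearance offers no assurance.

1. Six days before the thaw, start separate stromal dishes in growth medium.
2. Three days before the thaw, when they are about 70% confluent, rinse with PBS and replace the medium with your serum-free formulation.
3. On the eve of the thaw, seed washed stroma into the imaging plates in 100 µL of fresh serum-free medium, which avoids a later exchange.
4. On the day, harvest the medium from the dishes and spin out loose cells. Use the supernatant promptly and undiluted to bring the blasts to 800,000 per mL.
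5. Gently add 50 µL to the 100 µL already present. This delivers 40,000 blasts and makes the conditioned share one third.
6. Wait 24 hours, inspect the layer, add drugs in minimal volume, and record for 72 hours.
7. Review the movies for holes and clumps, and the vehicle wells for falling stromal counts or scattered replicates. Repeat any run with strong detachment.

These volumes are an untested adaptation, so titrate both cell types until the layer is continuous and nuclei are separable. The supporting evidence is modest, the mechanism is unknown, and occasional failures persist. Run several samples in both fresh and conditioned medium. Where both layers hold, final viability and potency should agree about as closely as ordinary repeats. Conditioning may slightly lower viability on the first day, so compare each frame with vehicle wells imaged at the same time.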